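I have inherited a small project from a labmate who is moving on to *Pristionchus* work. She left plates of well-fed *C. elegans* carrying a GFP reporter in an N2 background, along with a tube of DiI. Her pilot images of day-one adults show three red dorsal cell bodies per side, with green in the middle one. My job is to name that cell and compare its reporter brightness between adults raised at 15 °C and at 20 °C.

The middle cell should be ADL. Is there any reason to distrust the standard chart? There would be if I were staining another species, since dye uptake can switch among homologs and leave a convincing row of three. In *P. pacificus*, that row is probably ADF, ASK, ADL, and I would have to find ADL by its axon before counting. Dauers would also give me pause. But these are fed *C. elegans* adults in an N2 background, so the chart applies and I can follow the ordinary procedure.

1. I will grow cultures at both temperatures and pick L4 larvae, then image at matched adult stages, allowing for slower development in the cold.
2. I will wash the worms into M9, add a 2 mg/mL DiI stock at 1:200 and incubate them in the dark for two hours at their growth temperature.
3. I will rinse them and let them crawl on seeded plates for about an hour to clear excess dye.
4. I will immobilize them on agarose pads and collect red and green stacks sequentially, with identical settings for both groups and no saturated pixels.
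5. On the side nearer the objective, I will name the dorsal cells ASK, ADL and ASI from anterior to posterior, and confirm that the green signal shares optical sections with ADL.
6. With the files coded to hide temperature, I will outline ADL in the red channel, measure its mean green intensity and subtract nearby background. Drawing the outline in red keeps dim GFP cells from being overlooked.
7. I will record one value per animal, repeat with independent cultures on separate days and compare temperatures while accounting for day.

The figure legend can simply say that ADL was identified by DiI filling and position. I will start the cultures today.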